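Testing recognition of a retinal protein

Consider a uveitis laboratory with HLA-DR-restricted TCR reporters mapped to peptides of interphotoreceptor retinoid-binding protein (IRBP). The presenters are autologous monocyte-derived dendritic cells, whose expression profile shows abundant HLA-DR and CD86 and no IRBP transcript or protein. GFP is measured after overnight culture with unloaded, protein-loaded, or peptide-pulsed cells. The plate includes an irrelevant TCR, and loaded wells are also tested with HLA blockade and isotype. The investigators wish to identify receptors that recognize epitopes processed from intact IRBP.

Unloaded wells become a doubtful reference when presenters synthesize the antigen, since display of their own copy can mask a response to added protein. These dendritic cells do not express IRBP, so the standard comparison is valid without extra presenters or blockade of unloaded cells. Subtract the unloaded percentage of GFP-positive cells from the loaded percentage, and set a threshold using replicate variation and the irrelevant TCR. An increase above that threshold, removed by HLA blockade but retained with isotype, indicates recognition of processed IRBP.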